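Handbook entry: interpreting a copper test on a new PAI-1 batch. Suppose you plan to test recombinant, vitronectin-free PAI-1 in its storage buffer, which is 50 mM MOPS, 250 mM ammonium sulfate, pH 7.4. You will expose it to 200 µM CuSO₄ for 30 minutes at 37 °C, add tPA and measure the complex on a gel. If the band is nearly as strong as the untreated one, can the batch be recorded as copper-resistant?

That record would mistake a buffer effect for a property of the batch. High ammonium sulfate suppresses copper inactivation of PAI-1.

1. Retest in 100 mM ammonium sulfate, counting salt from the stock, because this level gives a measurable response.
2. Prepare zero and 5–1000 µM CuSO₄, restoring pH 7.4 because copper acidifies the buffer.
3. Keep to 30 minutes, since timing shifts the midpoint.
4. Normalise to incubated copper-free protein, which itself loses about a quarter of its activity.

Expect half-inactivation near 150 µM, and judge the batch from this curve.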